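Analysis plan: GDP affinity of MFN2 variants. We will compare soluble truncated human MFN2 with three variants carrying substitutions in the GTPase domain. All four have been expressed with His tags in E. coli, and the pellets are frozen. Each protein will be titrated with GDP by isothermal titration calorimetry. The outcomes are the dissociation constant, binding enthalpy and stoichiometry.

Only verified empty monomer will enter the analysis. Conventional buffers (400 mM salt, 5 mM MgCl₂) leave MFN2 largely dimeric and carrying host nucleotide, which would depress apparent stoichiometry. We will therefore exclude magnesium while using 1 M NaCl for lysis and Ni-NTA and 800 mM for overnight dialysis. Final gel filtration will introduce 150 mM KCl and 5 mM MgCl₂, without DTT. Acceptance requires a light-scattering mass near 50 kDa and no nucleotide on HPLC of a denatured aliquot. Fitted stoichiometry will not determine acceptance, since it can fall below one even for empty protein.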